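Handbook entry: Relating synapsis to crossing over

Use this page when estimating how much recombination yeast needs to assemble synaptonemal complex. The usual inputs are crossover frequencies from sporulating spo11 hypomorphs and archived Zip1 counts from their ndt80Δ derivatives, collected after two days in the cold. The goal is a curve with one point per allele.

These archived counts arise after extended prophase, which brings some severe alleles to widespread synapsis and leaves others behind. Plotting them against ordinary crossover frequencies can understate the recombination needed.

1. Repeat the cytology in NDT80 diploids at the crossover assay's temperature, because uneven rescue cannot be rescaled away.
2. Harvest at each strain's prophase peak, found by time course, because synapsis is transient.
3. Select at least 100 Red1-positive nuclei, so that stages match without arrest.
4. Build the curve from the fraction showing two or more Zip1 lines, since one may be an aggregate.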